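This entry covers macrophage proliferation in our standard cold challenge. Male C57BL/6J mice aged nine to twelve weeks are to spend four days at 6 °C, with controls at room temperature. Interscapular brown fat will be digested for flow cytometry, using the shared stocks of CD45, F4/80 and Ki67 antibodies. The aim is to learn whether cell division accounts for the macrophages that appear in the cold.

1. Establish identity beyond F4/80. In this challenge, new macrophages accumulate while dendritic cells carry most immune proliferation transcripts, and monocyte-derived dendritic cells express the F4/80 gene, Adgre1. Use single-cell RNA sequencing to tell monocyte-derived (Cd209a) and type 1 (high Irf8, Naaa) dendritic cells from resident (Folr2, Mrc1) and lipid-handling (Trem2, Gpnmb) macrophages.

2. Plot Adgre1 with Birc5 and Mki67. Assign cycling to the clusters bearing the proliferation transcripts, because the most expanded cluster need not be the dividing one.

3. For flow, compare Ki67 positivity in all F4/80+ cells and in their macrophage subset from the same tube. Try CD64+ MerTK+ CD209a− to begin with, and adjust as necessary. Much weaker labelling in the subset means that other cells inflate the total. Isotype controls cannot detect this, because the staining would be real.

4. With the shared stocks alone, record counts and cycling under "F4/80+ myeloid cells", and do not cite that cycling to explain macrophage expansion. Reserve "dividing macrophages" for cycling cells identified as macrophages.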